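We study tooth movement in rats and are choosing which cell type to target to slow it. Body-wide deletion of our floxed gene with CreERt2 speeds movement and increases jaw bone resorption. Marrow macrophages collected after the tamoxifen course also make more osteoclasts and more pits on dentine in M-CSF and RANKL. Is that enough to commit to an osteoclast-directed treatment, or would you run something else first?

I would first remove the gene from cells that grew up in a normal rat. Your precursors were exposed to mutant tissues before harvest, and lasting effects of that exposure could explain all the extra pits. You might then target the wrong cell.

Collect macrophages from undosed floxed rats, with and without CreERt2. Give paired portions vehicle or 4-hydroxytamoxifen before RANKL. Try 300 nM for 72 hours, titrating for rat cells, and confirm protein loss. Measure osteoclast numbers and pit area, including submaximal RANKL and wells without it. Subtract the treatment difference in Cre-negative cultures from that in Cre-positive cultures, then set the confidence interval against your present effect.

Recovering the phenotype would support an osteoclast target. Clearly failing to recover it after efficient deletion would send me to other cells, such as RANKL-producing osteoblasts, although an early progenitor role could be missed. The evidence for carry-over comes from one gene family in mice, so this experiment is how you find out for your rats.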